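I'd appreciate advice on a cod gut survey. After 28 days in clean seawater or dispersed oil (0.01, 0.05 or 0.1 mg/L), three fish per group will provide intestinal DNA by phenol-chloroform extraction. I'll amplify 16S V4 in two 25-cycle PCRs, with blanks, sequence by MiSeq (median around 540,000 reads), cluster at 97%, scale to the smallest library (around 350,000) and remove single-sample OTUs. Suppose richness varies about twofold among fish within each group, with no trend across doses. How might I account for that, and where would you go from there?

I would read the twofold spread as ordinary variation among individual cod, with no detectable effect of oil on richness. Three fish per group could easily miss a modest effect.

Unequal sequencing effort can create differences in OTU counts, but it is a poor explanation here. Every library is brought to about 350,000 reads, at which a taxon making up 0.01% of the community yields roughly 35 reads. That is ample for a fish gut community at 97% clustering, and further sequencing would mostly add very rare sequences. Individual fish commonly differ in recent feeding, gut contents and dominance by a few taxa, all of which affect observed richness.

Next, plot each fish's richness and Shannon diversity against dose, reporting the slope with its confidence interval. Then examine composition using Bray–Curtis distances and PERMANOVA, because oil could change which taxa dominate without changing how many are present. Treat any shifts as exploratory. For a follow-up, use the observed variance to choose the sample size, and spend the budget on more fish across replicate tanks.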